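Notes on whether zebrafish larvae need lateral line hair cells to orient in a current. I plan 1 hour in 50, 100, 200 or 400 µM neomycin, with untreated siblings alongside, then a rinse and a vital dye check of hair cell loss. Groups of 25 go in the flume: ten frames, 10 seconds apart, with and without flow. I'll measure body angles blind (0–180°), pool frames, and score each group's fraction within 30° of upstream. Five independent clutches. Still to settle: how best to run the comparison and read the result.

The 30° cutoff discards some information, but random headings give a clear baseline of one sixth, and weaker orientation should move the fraction towards it. To mislead, treatment would have to shift headings substantially without changing that fraction, which is unlikely for a broadening upstream peak. Fixing the cutoff beforehand and plotting the full distributions is sufficient.

The treatments deserve a closer look. Neomycin could impair swimming at high doses, but brief immersion largely spares the inner ear, and normal activity without flow would argue against general sickness. Some vital dyes, notably FM1-43, block hair cell transduction, and tricaine used for imaging also suppresses activity. Either could weaken the controls, but staining a separate subset avoids both.

The flume walls also provide visual landmarks, which can let larvae orient without a lateral line. This could conceal much of a deficit under visible light, so filming should use infrared in darkness.

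The comparison is sound with those settings. Give all groups identical rinses and a few hours of recovery, testing the same day before substantial regeneration, at one gentle flow speed. Pool frames into one fraction per group and condition, then compare flow minus no-flow scores across doses, with clutch as the block. The likeliest result is declining orientation that tracks hair cell loss and levels off around 200–400 µM. With swimming preserved, that shows hair cells contribute to orientation in darkness. A fall to the no-flow baseline would support a requirement under these conditions, while residual orientation could reflect touch or surviving hair cells.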